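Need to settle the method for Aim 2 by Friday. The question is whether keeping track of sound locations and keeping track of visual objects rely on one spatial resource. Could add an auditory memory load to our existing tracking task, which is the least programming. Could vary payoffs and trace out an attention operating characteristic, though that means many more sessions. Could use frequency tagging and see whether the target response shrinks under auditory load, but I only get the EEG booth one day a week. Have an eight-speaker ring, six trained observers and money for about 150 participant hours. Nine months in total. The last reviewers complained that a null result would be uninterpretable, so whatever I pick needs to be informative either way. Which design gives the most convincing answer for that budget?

I'd run the attention operating characteristic. It best answers your reviewers, because a shared resource predicts a trade-off as priorities shift, while independence predicts that both tasks stay near their single-task levels. It also suits six trained observers, with about 25 hours each.

Use five conditions: each task alone, and dual-task payoffs of 80:20, 50:50 and 20:80. Have observers track visual objects and a moving sound among distractors simultaneously for about six seconds. Titrate each task to 75 to 80% correct, present both displays in every condition, enforce fixation, and probe just one task per trial, revealed only at the end, so that reporting can't create the cost.

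Add two control pairings. Two visual tracking tasks, intermingled in the same region, should trade off, proving that your payoffs work and that you can detect sharing. Tracking with an equally difficult pitch task estimates the general cost of doing two things. A larger trade-off for location than pitch supports a shared spatial resource, equal trade-offs suggest a general limit, and none, alongside a clear visual trade-off, supports separate resources.

I'd budget 12 hours for piloting, 18 for training and titration, 108 for testing and 12 for repeats. At about 200 trials an hour, that gives 3,600 trials per observer, so run only the two extreme payoffs and baselines in the controls. Allow two months for setup, four for testing and three for analysis and slippage. Simulate the design before Friday, and preregister an equivalence bound, such as a quarter of the loss predicted by full sharing. Pilot the sound task first, since front-back confusions may force you to use only the frontal speakers.

If observers won't follow the payoffs, fall back on the load design, with several spatial and pitch loads and the same positive control. It is cheaper, but remembering sounds may not tax the same process as tracking them. Start and end the two tasks together there too, and measure both costs, because tracking nested inside a retention interval can look untouched while memory takes the loss. I'd leave EEG for a follow-up, since an unchanged tagged response would invite the same criticism.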